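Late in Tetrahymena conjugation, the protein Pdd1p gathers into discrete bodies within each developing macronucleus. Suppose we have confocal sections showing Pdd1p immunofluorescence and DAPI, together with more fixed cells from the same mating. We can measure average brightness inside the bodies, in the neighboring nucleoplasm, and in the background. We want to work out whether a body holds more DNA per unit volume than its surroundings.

Write a region's mean intensity as I = B + kC, where B is background, C is DNA concentration, and k is signal per unit of DNA. Subtracting background and dividing gives:

R = (I_body − B) / (I_nucleoplasm − B) = (k_body / k_nucleoplasm) × (C_body / C_nucleoplasm).

Thus R equals the concentration ratio only when the label responds equally in both places. Here DAPI gives dim bodies, whereas anti-DNA antibody gives intense ones. The DNA is the same, so at least one label violates that condition. Fluorescence in situ hybridization (FISH) shows germline-limited DNA collecting in the bodies, favoring the explanation that C is high and DAPI's k is low.

No correction factor is established. The mechanism is also unknown, so we cannot blame AT preference or assume that an intercalator escapes it. The procedure follows from this.

1. Select cells with distinct foci about 12–14 hours after mixing. Check timing with a short series, since bodies mostly disappear by 15–18 hours.
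2. Make a sequence-independent antibody to double-stranded DNA the principal label. Add DAPI and anti-Pdd1p raised in a different host.
3. Because access affects k, titrate antibody and permeabilization until contrast stabilizes, watching for rim-only staining.
4. Establish that the signal represents DNA. DNase should erase it, RNase should not, and leaving out the DNA antibody should reveal no Pdd1p crossover.
5. Define bodies solely by Pdd1p in single sections. Fill holes in DAPI-based nuclear masks, which could otherwise exclude them.
6. Compute and report R for both labels over identical regions, expecting the antibody to exceed 1 and DAPI to fall below it.
7. On companion slides, perform FISH for a repeated eliminated element before immunostaining Pdd1p. Overlap demonstrates presence, but establishes neither total DNA nor excision.

The antibody's own k depends on accessibility and DNA conformation. This suggested procedure rests on qualitative imaging, so R describes relative staining only.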